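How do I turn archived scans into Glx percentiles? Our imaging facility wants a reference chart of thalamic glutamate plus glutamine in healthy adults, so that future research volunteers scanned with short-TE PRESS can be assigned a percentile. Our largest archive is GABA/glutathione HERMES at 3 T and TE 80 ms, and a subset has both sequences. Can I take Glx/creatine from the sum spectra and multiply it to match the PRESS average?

Build the chart from PRESS, collecting more if necessary. Percentiles depend on spread and order, and multiplication changes neither the coefficient of variation (SD/mean) nor who ranks above whom.

For adult thalamic Glx, that coefficient is roughly 20% with PRESS, 35% with the GABA difference spectrum, and often 50% or more with the sum, even though the sum keeps every transient and subtracts nothing. Your reference limits would probably be far too wide, and sum values can partly reflect linewidth. Switching to the difference spectrum narrows the spread, but it also matches the PRESS ranking poorly.

Agreement varies among labs and fitting methods, so use your paired subset to check. Calculate SD/mean and the correlation with linewidth for each measure. Next, obtain each HERMES measure's consistency intraclass correlation with PRESS, requiring more than about 0.75 before considering substitution. Finally, regress the paired percentage difference on the pair mean. A slope suggests that the bias changes with Glx level, which defeats a single multiplier. Meanwhile, keep the HERMES values separate and label them exploratory.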